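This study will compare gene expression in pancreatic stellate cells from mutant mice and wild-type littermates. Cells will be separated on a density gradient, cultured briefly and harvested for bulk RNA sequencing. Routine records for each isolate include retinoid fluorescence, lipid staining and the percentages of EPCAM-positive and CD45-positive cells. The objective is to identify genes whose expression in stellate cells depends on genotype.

Cell composition will be established before genotypes are compared. The routine records cannot distinguish stellate cells from co-isolated mesothelium, and unequal mixtures would masquerade as gene regulation. The mesothelial share can be around a third, but it is poorly characterized and will be measured in every isolate.

1. On harvest day, an aliquot will be co-stained for fibroblast SCA1 and mesothelial GPM6A, with total nucleated cells as the denominator.
2. qPCR will assess Msln and Upk1b for mesothelium, and Dpt and Ly6a for fibroblasts.
3. If contamination is appreciable, both genotypes will be sorted for retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45.
4. Sorted material will be retested. Our provisional, unvalidated targets are at least 90% SCA1-positive and under 5% GPM6A-positive cells, with Dpt preserved and Msln and Upk1b sharply reduced.
5. Acta2 will be compared between sorted and unsorted cultures to detect activation caused by sorting.

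Any library with substantial Msln and Upk1b will be treated as a mixture, and differences involving it will be reported as possibly compositional.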